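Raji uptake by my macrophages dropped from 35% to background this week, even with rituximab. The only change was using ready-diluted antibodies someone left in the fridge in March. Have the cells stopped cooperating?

The old antibody dilutions are a much likelier culprit than your cells. Dilute IgG can stick to the tube, aggregate or become contaminated during storage, especially without carrier protein, and you can't be sure what went into someone else's tubes.

Repeat the assay with rituximab freshly diluted from stock to 1 to 10 µg/mL. On the same macrophages, run the March dilution, a fresh human IgG1 isotype and no antibody. Opsonize the Raji for 20 to 30 minutes, then coculture as usual. The result should separate the possibilities:

1. If only fresh rituximab works, discard the old dilutions. They have either lost activity or contain something inhibitory, such as azide.
2. If both fail, stain the opsonized Raji with fluorescent anti-human IgG. Weak staining points to the stock or to low CD20, so try another vial and an earlier passage.
3. If the Raji are well coated but still aren't eaten, check macrophage viability and try another batch or donor.

You can do that binding stain today, comparing old and fresh rituximab, and have a good indication in about an hour without spending any macrophages. If the borrowed tubes included staining antibodies, replace those too, since a failed macrophage stain also erases double positives. In future, keep stocks concentrated at 4°C and dilute on the day.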